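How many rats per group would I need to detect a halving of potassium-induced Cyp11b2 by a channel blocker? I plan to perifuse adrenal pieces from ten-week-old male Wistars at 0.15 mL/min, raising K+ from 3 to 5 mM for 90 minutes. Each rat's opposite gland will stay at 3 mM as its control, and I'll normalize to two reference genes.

Best answer: Most people would worry about baseline differences between rats, but your paired glands already deal with those. The harder part is that you define your target as a fraction of a response whose size you haven't measured in these donors. What an intact animal does is an unreliable guide to its excised tissue, and as the control response shrinks, the numbers needed climb steeply. Half the response takes four times the animals, and with no response, no number is enough.

Your choice of males makes this a real possibility. In C57BL/6 mice, that same potassium step roughly doubles Cyp11b2 in female fragments and, on limited evidence, leaves male fragments unchanged. Nobody knows why. Female rat adrenal cells are also more sensitive to potassium, so I suspect your window will be narrow, although male Wistar tissue may respond. You could end up calling the blocker inactive when it had almost nothing to block.

Plan on females, and run a vehicle-only pilot first, including males alongside if you need them. Keep the sexes apart in the analysis. The mouse protocol uses chow below 0.02% potassium overnight, which is reasonable to copy, though its contribution is untested. From the pilot, take the standard deviation of ΔΔCt, s, and allow about 16s²/d² rats per group for 80% power. If the females shift by one cycle and you want to detect the loss of half that shift, set d to 0.5.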